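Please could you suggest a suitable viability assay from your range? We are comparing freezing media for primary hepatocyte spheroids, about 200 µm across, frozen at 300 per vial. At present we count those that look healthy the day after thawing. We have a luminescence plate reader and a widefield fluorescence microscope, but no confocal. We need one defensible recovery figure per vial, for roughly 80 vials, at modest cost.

I would use a lytic ATP luminescence assay formulated for 3D cultures. It suits your reader and avoids the difficulty of imaging spheroid cores by widefield. Promega's CellTiter-Glo 3D is one established example.

At 24 hours after thawing, resuspend each vial's entire contents in a fixed volume. Using wide-bore tips, transfer three 10% aliquots to white plates, add an equal volume of reagent, shake for five minutes and read after another 25. At 100 µL per well, 80 vials need 24 mL, plus standards.

Report total ATP per vial as a percentage of an equivalent unfrozen sample, which captures both lost and damaged spheroids. Include ATP standards on every plate and check linearity first. If aliquots disagree, lyse the whole sample and dilute. Confirm your best media with albumin secretion.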